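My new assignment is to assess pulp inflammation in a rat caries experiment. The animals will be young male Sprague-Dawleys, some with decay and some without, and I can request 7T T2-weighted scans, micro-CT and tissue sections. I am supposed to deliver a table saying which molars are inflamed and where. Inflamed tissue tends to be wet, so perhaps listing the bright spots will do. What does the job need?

A list of bright spots would include nearly every healthy molar. At this age, sound pulp horns are almost always bright while free of CD43- and CD68-positive cells. Horns under moderate caries look much the same yet contain some of those cells. So I can't call a tooth either inflamed or clear from its horn.

I need extent, judged against sound teeth of the same age scanned with the same settings. I also need micro-CT staging done independently, because the reading depends on depth.

For middle-third lesions with only a bright horn, I'll write "nondiagnostic." For unexposed inner-third lesions, I'll mark inflammation where brightness runs well beyond the control pattern. For exposures, I expect a dark zone packed with inflammatory cells, with more inflammation past its border.

Could a number replace my eye? Peak signal divided by deep masseter signal won't reliably separate unexposed lesions from sound teeth. I'll keep the visual comparison and state that its diagnostic accuracy remains unestablished.

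I'm requesting all three kinds of data, and the entries for early pulpitis and severity will come from sections.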